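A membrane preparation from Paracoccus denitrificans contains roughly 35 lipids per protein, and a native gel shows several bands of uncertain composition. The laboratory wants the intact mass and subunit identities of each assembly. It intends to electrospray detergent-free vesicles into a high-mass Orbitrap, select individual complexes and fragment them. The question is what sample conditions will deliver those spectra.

A complex can be selected by mass-to-charge ratio only after it leaves the membrane. Release must therefore happen in the source, ahead of the collision cell, and supercharging assists that release.

The assistance needed plausibly depends on how much lipid must be dispersed. Synthetic liposomes carry up to 1,000 lipids per protein and work with strong agents such as glycerol carbonate. Here the burden is 35/1,000, or under a twentieth of that, so a mild agent should do.

Fragmentation then divides the signal among many weak peaks, requiring about 2,000 averaged microscans. The spray must last, yet protein-dense vesicles tend to aggregate. A copied liposome recipe leaves this unaddressed.

The additive must therefore supercharge mildly and stabilize membranes. Plain glycerol, ordinarily removed beforehand, does both, which leads to this procedure.

1. Homogenize in 500 mM ammonium acetate and cavitate under nitrogen near 750 psi for 20 minutes on ice. Tune the pressure for uniform 100–200 nm vesicles by light scattering.
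2. Wash on a 100 kDa filter and prepare about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol.
3. Apply 1.2–1.5 kV by platinum wire in uncoated 4–5 μm emitters. Fix their size and position, because charging depends on initial droplet diameter, roughly 1/20 to 1/14 of the aperture.
4. Survey near −160 V desolvation, 300 °C and 5 V in the collision cell.
5. Repeat identically without glycerol. The reasoning predicts fewer resolved complexes and a less durable spray.
6. Fragment isolated complexes by electron capture combined with collisions. Eject subunits separately to verify mass balance, charge balance and cofactor retention.

This argument is unproven and does not fix the best concentration, so use step 5 to test both the choice and the amount. Expect abundant, solvent-exposed complexes to dominate, while buried ones may be missed.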